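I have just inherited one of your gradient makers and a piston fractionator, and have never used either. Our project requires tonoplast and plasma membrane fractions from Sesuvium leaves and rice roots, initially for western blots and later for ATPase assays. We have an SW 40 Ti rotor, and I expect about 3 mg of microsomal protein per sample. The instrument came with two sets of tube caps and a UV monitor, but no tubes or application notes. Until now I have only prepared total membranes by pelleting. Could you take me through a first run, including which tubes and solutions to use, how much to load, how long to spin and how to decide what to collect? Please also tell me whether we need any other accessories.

Start with a linear 15 to 45% w/w sucrose gradient in 10 mM HEPES pH 7.5, 1 mM EDTA and 1 mM DTT. Assuming BioComp instruments, you need compatible Seton 14 × 95 mm open-top Polyclear tubes, matching holders, marker block, piston tip, layering cannula and a refractometer.

Layer heavy solution beneath light, fit the long caps for more loading room, and run the matching program. Practise fractionating a blank first.

Load 1 to 3 mg in 0.5 mL of buffered 8% sucrose per chilled gradient. Spin at 28,000 rpm for 16 hours at 4°C, braking gently.

Collect 0.5 mL fractions throughout, since UV cannot identify membranes. Pool using blots for V-PPase (tonoplast, roughly 20 to 30%) and H+-ATPase (plasma membrane, 34 to 40%). Tonoplast is usually lightest but may band deeper in a succulent halophyte like Sesuvium, so blot every fraction, measure its sucrose and choose pools separately for each species. If thylakoids contaminate leaf plasma membrane, use two-phase partitioning.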